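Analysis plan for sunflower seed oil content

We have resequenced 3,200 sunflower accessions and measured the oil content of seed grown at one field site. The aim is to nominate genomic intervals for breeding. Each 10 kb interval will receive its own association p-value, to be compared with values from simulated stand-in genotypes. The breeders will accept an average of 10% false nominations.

Nearby variants are inherited together, so an interval tested alone absorbs signal from causal neighbors. Knockoff controls must reproduce those correlations. This may explain why hidden Markov model knockoffs, even with 50 states, can miss their error target under marginal testing for common and rare alleles alike.

We will therefore use sequential regression knockoffs. After clustering tightly linked variants, we will regress each dosage on correlated neighbors outside its cluster and their existing knockoffs, adding permuted residuals to the predictions. Five sets will be generated jointly.

All versions will receive ancestry-adjusted −log10(p) scores. An interval's margin will be its highest score minus the median of the others. We will nominate real winners at the smallest margin cutoff satisfying (1 + K)/(5 × max(1, R)) ≤ 0.10, where R and K count real and knockoff winners reaching that cutoff.

Good calibration in human genotypes may not transfer to sunflower. We will validate generator and score jointly using hundreds of realistic traits simulated on this panel, averaging the fraction of nominations without causal variants and counting empty lists as zero. If it exceeds 10%, breeders will receive the simulated rate.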